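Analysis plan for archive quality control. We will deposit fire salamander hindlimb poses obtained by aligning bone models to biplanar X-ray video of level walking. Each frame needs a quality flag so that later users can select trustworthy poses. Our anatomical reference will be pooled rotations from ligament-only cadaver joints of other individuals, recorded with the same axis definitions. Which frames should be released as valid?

Exceeding the reference will not automatically fail a frame. Ordinary walking can read around 20° beyond pooled cadaver hip extension in this species, though this may not hold for every animal and could be either motion or measurement offset.

For such frames, a second analyst will independently repeat pelvic registration and any X-ray alignment, including the nearest cadaver pose. Excesses that vanish or fall within repeat error will be cleared. For the rest, we will try comparison with whole strides from other living salamanders, leave the reference limits unchanged, and archive the frames as unconfirmed.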